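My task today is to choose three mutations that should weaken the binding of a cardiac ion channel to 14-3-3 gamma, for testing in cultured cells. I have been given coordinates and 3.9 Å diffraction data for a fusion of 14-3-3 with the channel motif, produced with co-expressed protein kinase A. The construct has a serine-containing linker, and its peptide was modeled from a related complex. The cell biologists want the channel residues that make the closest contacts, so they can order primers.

Every contact on my list depends on the peptide numbering, and that numbering was borrowed. Protein kinase A can apparently modify a linker serine lying just before the motif's arginines. If that segment bound in reverse, the phosphate would look right while I picked mutations from contacts that don't exist. Support for this is thin, but I can check before anyone orders primers.

I'll list the tail's serines and threonines, remove the peptide, re-refine and recalculate maps. Starting at each nearby conserved C-terminal tryptophan, including those on symmetry mates, I'll follow the density to the phosphate, counting residues and noting the entry end. Each residue spans at most about 3.5 Å, though proximity alone can't exclude a looping tether. An unbroken path too short for the channel serine would indicate linker binding. Then I'll refine feasible candidates identically in both directions and compare omit density in each groove.

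I'll choose mutations from this model only if the channel site holds up. Otherwise I'll request a structure with a synthetic phosphopeptide or a linker lacking serine and threonine. Detecting the channel phosphate by mass spectrometry wouldn't prove that it is bound.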